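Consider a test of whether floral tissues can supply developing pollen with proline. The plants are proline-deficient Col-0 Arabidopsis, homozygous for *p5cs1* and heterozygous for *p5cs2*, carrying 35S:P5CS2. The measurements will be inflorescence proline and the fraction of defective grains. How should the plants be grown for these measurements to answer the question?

Failed rescue is informative only if the flowers contain adequate proline. With ordinary watering, these flowers contain little, constitutive promoter notwithstanding. Mild salt returns them to approximately the unstressed wild-type amount, so discarding low lines is unnecessary. The pollen stays defective, though not evidently more so, and an overall floral shortage no longer explains it.

Because salt introduces a second variable, wild type and untransformed mutants must receive it too. The design follows: keep the lines, and give all three genotypes 100 mM NaCl twice weekly from flowering onset to the experiment's end.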